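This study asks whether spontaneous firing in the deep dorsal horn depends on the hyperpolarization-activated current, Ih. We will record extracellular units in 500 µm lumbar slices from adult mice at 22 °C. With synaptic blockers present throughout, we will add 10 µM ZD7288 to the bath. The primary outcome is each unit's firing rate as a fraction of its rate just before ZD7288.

We will apply ZD7288 for 90 minutes and analyze minutes 85–90. In thick, cool slices, nearly complete block can take 70–90 minutes, so a conventional 15-minute reading would make dependent neurons look resistant.

Because this timing rests on few cells, we will first voltage-clamp several neurons at matching depth, temperature and flow. Using 1.5-second steps from −60 to −130 mV, we will measure Ih as steady-state minus instantaneous current and plot 1 − I(t)/I(baseline). The final exposure will be adjusted to where this curve levels off near one.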